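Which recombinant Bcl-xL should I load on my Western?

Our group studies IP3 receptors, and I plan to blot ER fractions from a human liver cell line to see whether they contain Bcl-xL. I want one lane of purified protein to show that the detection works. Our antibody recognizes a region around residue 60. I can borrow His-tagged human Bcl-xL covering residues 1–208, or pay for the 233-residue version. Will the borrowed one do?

The borrowed one will do. Your antibody binds near residue 60, which is well inside that construct, and a control lane only has to present the epitope.

The missing residues are the membrane anchor, and they matter when you ask purified Bcl-xL to do something at a membrane. Without them it fails to inhibit IP3R1 at a dose where the complete protein works, and it takes far more to stop Bax from permeabilizing liposomes. For those experiments you would want full-length protein with a verified tail. Your control is going to be denatured in SDS, and none of that activity is required.

Dilute it in sample buffer and run it beside your fractions and a size ladder. Load lightly, since pure protein can easily overwhelm neighboring lanes, then transfer and probe as you normally would. The tag and deletion may shift its position a little relative to the cellular band. A clear band in that lane shows that your detection works. Borrow the aliquot and run the blot.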